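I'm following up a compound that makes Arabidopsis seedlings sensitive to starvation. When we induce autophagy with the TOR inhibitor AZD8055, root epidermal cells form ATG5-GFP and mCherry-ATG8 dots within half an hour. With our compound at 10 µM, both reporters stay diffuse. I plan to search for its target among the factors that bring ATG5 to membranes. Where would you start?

Fractionate the roots and measure ATG8 lipidation before choosing candidates. Diffuse ATG5 may still be bound, even in excess, to membranes too small and dispersed to see, so you could be searching upstream of the real defect.

Use untreated, AZD8055 plus vehicle, and AZD8055 plus compound seedlings under your imaging conditions. Make cold, detergent-free extracts in sucrose buffer. After two 15-minute clearing spins at 1,600 × g, set aside a total sample and spin at 137,000 × g for 20 minutes. Blot total, soluble and pellet samples for ATG12–ATG5 and ATG18, with UGPase and PIP2;7 as fraction markers. Divide the compound pellet's target/PIP2;7 value by the vehicle's. Run the 30-minute samples beside an atg5 null on a 13% gel containing 6 M urea to identify ATG8–PE.

Pursue recruitment or retention factors if pellet levels fall despite steady totals. If they persist while ATG8–PE declines, search after binding, up to and including lipidation. If both persist, investigate assembly, remembering that lipidation does not prove normal initiation. Include a detergent control, since your compound could aggregate proteins.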